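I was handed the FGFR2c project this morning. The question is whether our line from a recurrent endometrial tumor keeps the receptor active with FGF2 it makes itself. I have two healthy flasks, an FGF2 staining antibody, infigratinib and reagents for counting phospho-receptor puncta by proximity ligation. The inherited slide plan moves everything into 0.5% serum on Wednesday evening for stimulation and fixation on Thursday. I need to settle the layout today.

I should keep my main wells in 10% serum and starve only a parallel set, at 0.5% for 16 hours. Starving could drain the cells' FGF2, leaving a blank baseline even though added ligand still works. Both sets get vehicle, FGF2, inhibitor and the combination, plus FGF2 staining of unstimulated wells. If starvation lowers staining and inhibitor-sensitive puncta per nucleus together, I'll suspect an interrupted loop and confirm by knockdown. The evidence is slim and labs differ, with some FGF loops elsewhere surviving starvation, so I need this check in my own cells.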